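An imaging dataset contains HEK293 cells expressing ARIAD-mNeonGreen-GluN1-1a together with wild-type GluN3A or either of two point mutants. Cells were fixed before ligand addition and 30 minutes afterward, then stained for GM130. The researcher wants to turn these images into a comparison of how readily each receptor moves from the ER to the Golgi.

Golgi content equals arrivals minus departures, so it reveals export only when cargo builds up. That condition can fail for GluN1/GluN2A, which needs surface staining at 60 minutes. These receptors contain GluN3A, which accumulates by 30 minutes, so ordinary colocalization applies.

Expression scales fluorescence throughout the cell and cancels in a ratio:

E = mean green inside the GM130 mask / mean cellular green outside it.

Subtract background first, then compare E(30) − E(0) between variants. Because results vary among laboratories, confirm that your wild type rises. A smaller mutant rise then suggests reduced Golgi arrival.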